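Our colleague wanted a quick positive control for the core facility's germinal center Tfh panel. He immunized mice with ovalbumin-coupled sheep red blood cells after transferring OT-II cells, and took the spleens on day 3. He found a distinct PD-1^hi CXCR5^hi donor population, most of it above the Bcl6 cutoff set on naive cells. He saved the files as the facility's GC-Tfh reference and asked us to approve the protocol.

The day 3 harvest stands out, because this immunization is unlikely to have built germinal centers (GCs) so soon. In influenza-draining nodes, T cells reach the PD-1^hi CXCR5^hi gate ahead of GCs while holding only as much Bcl6 as intermediate PD-1+ CXCR5+ cells. That easily clears a naive cutoff, yet it is far below the level reached in the same gate after B cells drive further differentiation. His reference may therefore teach users to accept an earlier stage as GC-Tfh.

The pattern has not been uniform across laboratories, and the spleen's response to red cells has its own timing. He should test it with harvests running from day 3 through the second week.

1. Document GCs at each harvest with GC B cell counts and GL7+ IgD-negative areas on sections. Unimmunized spleens will show the background.
2. Use one set of CXCR5-negative, intermediate and high boundaries for all CD44^hi donor CD4+ cells.
3. Replace percent positive with Bcl6 mean fluorescence intensity (MFI). This is the most important change to his analysis, and he can try it on the existing files.
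4. Subtract naive MFI from both the high-gate and intermediate-gate MFIs, then divide the first difference by the second. A result near 1 fits the early stage, whereas peak GCs should give much more. List the original MFIs as well, because the divisor may vary.
5. Take the reference from a day with demonstrable GCs and high-gate Bcl6 clearly above intermediate, after confirming that these cells rise and fall with GC B cells.
6. At harvests after the initial expansion, subdivide the intermediate cells. Tigit+ IL-7Rα-negative cells tend toward GC-Tfh and Tigit-negative IL-7Rα+ cells toward memory. Bcl6 should step upward from Tigit-negative through Tigit+ to GC-Tfh. Earlier, almost all responders can express Tigit.

Approval should wait for these checks. If day 3 proves intermediate, those files would make a useful early-stage comparison.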